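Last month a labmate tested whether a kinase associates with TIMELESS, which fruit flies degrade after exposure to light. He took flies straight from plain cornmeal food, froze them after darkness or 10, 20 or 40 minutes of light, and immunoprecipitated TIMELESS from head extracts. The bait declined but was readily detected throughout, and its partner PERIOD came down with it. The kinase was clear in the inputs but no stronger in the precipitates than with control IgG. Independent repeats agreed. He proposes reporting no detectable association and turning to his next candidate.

A negative result with an unstable bait needs a second look when it was obtained only in cells treated with a proteasome inhibitor. Such treatment can weaken a real interaction even while the bait and a known partner are recovered better. These flies, however, went from plain food to the freezer with light as their only treatment. Their proteasomes were working, so that concern does not apply, and his reading is the right one.

He can finish the analysis in the usual way.

1. He should confirm that the exposures used for measurement are unsaturated, so that band intensity reflects the amount of protein.
2. He should show the input lanes, which establish that the kinase was extracted and that its antibody worked at every time point.
3. He should show precipitated TIMELESS and PERIOD, which establish that he captured the bait and that the extraction preserved a known complex.
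4. He should subtract background from each partner signal and divide by the TIMELESS signal in the same precipitate. This allows for the decline in bait after light exposure.
5. He should display the control IgG beside the specific precipitates and plot each independent repeat, so that readers can see that the kinase stayed at background.
6. He should state the lysis buffer, wash conditions and sampling times, and write that the kinase did not detectably co-precipitate with TIMELESS in darkness or at the times sampled after light.

That wording respects the ordinary limit of any co-immunoprecipitation, which is that weak or fleeting contacts may not survive extraction and washing. The partial loss of TIMELESS is no obstacle, because enough remained to measure in every sample. He needs no additional treatment arms to support this statement, and he can go on to his next candidate.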